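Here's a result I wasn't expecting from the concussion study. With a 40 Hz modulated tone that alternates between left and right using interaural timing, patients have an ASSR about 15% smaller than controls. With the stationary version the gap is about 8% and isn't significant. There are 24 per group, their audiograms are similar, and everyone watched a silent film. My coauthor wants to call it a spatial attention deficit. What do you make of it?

I wouldn't call it a spatial attention deficit. Everyone was watching a film, so attention to location was neither manipulated nor measured. You also may not have a spatial effect, because a significant 15% gap and a nonsignificant 8% gap needn't differ from each other.

Test the group by condition interaction first, by comparing each person's log ratio of alternating to stationary amplitude between groups. Then I'd consider these explanations, likeliest first:

1. Patients have a modest general ASSR reduction. Drowsiness and sedating medication both lower the 40 Hz response, so check medication, sleep, EEG signs of drowsiness and residual noise. A weak interaction would fit, although 24 per group can't exclude a small specific effect.

2. The response to the switches overlaps the ASSR. If 40 Hz is a multiple of the switch rate, a harmonic lands in the same frequency bin and may inflate it, so a stronger switching response in controls could widen the gap. Look for a group difference at 40 Hz plus and minus the switch rate. If it's similar in size to the extra gap, overlap is plausible, and you should judge envelope encoding from the stationary tone.

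3. Their ASSR recovers differently after each switch. An isolated interaural timing change can disturb its amplitude and phase for roughly 200 ms, though regular switching needn't lower the spectral peak. Average around the switches and look for a deeper or longer dip in patients.

4. Their binaural timing sensitivity is poorer, which can happen with a normal audiogram. Smaller responses at the switch rate and higher behavioral ITD thresholds would support this.

To test your coauthor's idea, present competing left and right streams at different modulation rates, such as 37 and 43 Hz, counterbalanced across sides. Cue people to detect targets on one side, and include an equally difficult nonspatial task. A spatial attention deficit predicts a selectively weaker effect of spatial cueing in patients.

For now, I'd write, "During passive listening, patients had smaller 40 Hz responses to the alternating tone," followed by both group differences and the interaction, with confidence intervals. Attention can go in the discussion as a hypothesis.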